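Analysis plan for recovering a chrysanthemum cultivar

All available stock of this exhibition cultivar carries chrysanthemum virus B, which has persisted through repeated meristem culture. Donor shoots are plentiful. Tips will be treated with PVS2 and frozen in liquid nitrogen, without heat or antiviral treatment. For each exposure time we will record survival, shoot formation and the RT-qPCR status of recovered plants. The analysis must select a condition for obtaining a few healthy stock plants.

We will extend the exposure series far past peak regrowth and select the long exposure at which about 3–5% of frozen tips form organized shoots. Survival alone will not count. The peak will be rejected because it probably shelters infected cells. Brief exposures will not qualify even if regrowth is poor, and neither moderate overexposure nor soaking without freezing is expected to clear infection. This target rests on limited potato evidence and may not transfer, so we will check it by assaying all regenerants at three months and negatives again after three greenhouse months.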